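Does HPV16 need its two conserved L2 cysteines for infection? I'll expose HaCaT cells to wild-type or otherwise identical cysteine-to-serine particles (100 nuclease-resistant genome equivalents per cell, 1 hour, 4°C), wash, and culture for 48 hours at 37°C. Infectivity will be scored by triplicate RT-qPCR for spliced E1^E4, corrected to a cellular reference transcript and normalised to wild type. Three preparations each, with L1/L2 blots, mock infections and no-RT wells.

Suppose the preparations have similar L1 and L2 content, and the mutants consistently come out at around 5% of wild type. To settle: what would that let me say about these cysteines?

Spliced E1^E4 RNA is made only after a particle has entered a cell and delivered its genome to the nucleus, where host machinery transcribes it. Incoming DNA cannot supply the splice junction, and the mock and no-RT wells check for background. The signal therefore reports completion of the whole entry pathway. Matching nuclease-resistant genomes gives the cells equal doses of packaged DNA, and the blots show that the mutants have not simply failed to incorporate L2.

Could mutant L2 let genomes arrive normally and then reduce their transcription? It would have to do so about twentyfold. L2 comes in at no more than a few dozen copies per particle, little or no new L2 is made in undifferentiated HaCaT cells, and early transcription is driven mainly by host factors acting on a control region that is identical in both viruses. The cysteines also form a disulfide in the N-terminal region of L2, which functions in entry. A separate transcriptional effect of that size is implausible, and failure to bring the genome to a place where it can be expressed is itself a failure of infection.

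I could therefore conclude that these cysteines are needed for efficient HPV16 infection of HaCaT cells, with their replacement cutting infectivity by about 95% despite genome packaging and normal L2 content. The residual 5% means the requirement may not be absolute, and this endpoint does not identify which step fails.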